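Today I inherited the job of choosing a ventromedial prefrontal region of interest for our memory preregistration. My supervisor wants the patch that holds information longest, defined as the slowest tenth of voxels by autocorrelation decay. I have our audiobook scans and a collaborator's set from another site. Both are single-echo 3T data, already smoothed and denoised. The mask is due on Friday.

If I rank raw decay times, I could end up preregistering the dropout above the sinuses. After smoothing, weak signal there can carry sluggish noise that passes for long integration. Not every lab sees this, so I will first plot decay against tSNR, each voxel's mean before denoising over its temporal standard deviation. Then I will regress out tSNR within each site and correlate the leftover maps. The mask should come from voxels that remain slow in both, though agreement cannot rule out shared anatomical artifacts. If nothing repeats, I will propose an anatomical mask.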